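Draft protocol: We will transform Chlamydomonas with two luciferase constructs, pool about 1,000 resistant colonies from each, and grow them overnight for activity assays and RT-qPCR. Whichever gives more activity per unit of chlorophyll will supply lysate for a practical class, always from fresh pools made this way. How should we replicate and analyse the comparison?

Comments: These mixtures have an unknown share of contributing members. Where that share is small, background can swamp a difference. This is probably why pooled Chlamydomonas transformants can give similar mRNA readings despite different activities, although reports are mixed and any claim about transcripts would need checking in your strain.

Your choice, however, depends only on the activity of an unselected pool. Silent cells will be in the class's lysate too, so they belong in the measurement, and a flat mRNA result couldn't change the winner. Pool as drafted.

1. Make three independent transformations per construct, treating each pool as one sample.
2. Measure luciferase, subtract the parent's signal, and divide by chlorophyll fluorescence.
3. Compare the means against the spread between transformations, and choose on activity.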